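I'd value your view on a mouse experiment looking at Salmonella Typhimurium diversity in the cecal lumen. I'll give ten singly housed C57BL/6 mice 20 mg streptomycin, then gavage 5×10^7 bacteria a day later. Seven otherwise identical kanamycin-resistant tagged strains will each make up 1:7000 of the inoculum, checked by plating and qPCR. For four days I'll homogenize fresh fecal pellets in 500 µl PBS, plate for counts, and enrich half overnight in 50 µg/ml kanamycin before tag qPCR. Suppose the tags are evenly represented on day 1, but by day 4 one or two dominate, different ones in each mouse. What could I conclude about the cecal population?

You're reading the cecum through pellets, so I first wonder whether passage through the colon could create that skew. Each tag starts at about 7,000 cells. At a typical load of roughly 10^9 bacteria per gram, half a pellet should hold a thousand or more cells of each tag, far too many for chance sampling to leave just one or two. Your plate counts will show whether loads stay in that range. The cecum is the main reservoir feeding the colon, transit takes only hours, and otherwise identical strains should travel alike. Single housing prevents exchange between mice, and the even day 1 result shows that passage and enrichment preserve the mixture. So I'd trust the pellets.

Different winners in different mice also argue against any tag having a built-in advantage. You can conclude that the cecal population was diverse at first and then lost much of that diversity between days 1 and 4, consistent with a random bottleneck followed by regrowth. Your intervening samples should show when it happened.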